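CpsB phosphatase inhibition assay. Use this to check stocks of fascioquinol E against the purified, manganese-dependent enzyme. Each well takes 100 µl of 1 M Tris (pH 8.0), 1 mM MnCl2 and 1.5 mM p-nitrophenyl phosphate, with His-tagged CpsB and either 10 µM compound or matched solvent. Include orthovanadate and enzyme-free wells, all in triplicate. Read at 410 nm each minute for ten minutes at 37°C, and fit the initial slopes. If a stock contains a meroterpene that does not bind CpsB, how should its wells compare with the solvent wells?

I want to know whether a compound could change the slope without binding the enzyme. Taking away its manganese is one route, since some meroterpenes carry phenolic groups that bind metals. But each well has 1 nmol of compound against 100 nmol of manganese, so even stoichiometric chelation removes only about 1%. Nor can that much compound shift the pH of 1 M Tris or consume a meaningful share of 150 nmol of substrate.

Next I wonder about colour, because a hydroquinone can oxidise at pH 8 with manganese present, and quinones absorb near 410 nm. With a rough extinction coefficient of 1,000 to 3,000 per molar per centimetre and a 0.3 cm path, complete oxidation of 10 µM adds only about 0.003 to 0.01 absorbance units. Hydrolysing just 5% of the substrate gives 75 µM nitrophenol, or roughly 0.4 units, while leaving the rate nearly linear. Constant colour drops out of the slope, and developing colour would contribute a few percent at most at that turnover. Any peroxide formed should also matter little, since CpsB uses a metal centre rather than the oxidation-sensitive catalytic cysteine of classical tyrosine phosphatases.

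Finally, I consider whether a greasy compound could form colloids that sequester enzyme, as no detergent is listed. That is possible for some compounds at 10 µM, but it depends on the particular structure, and nothing given establishes it here. I would treat it as something to check if inhibition appears, by repeating with about 0.01% Triton X-100.

I therefore expect a non-binding meroterpene to give essentially the same initial slopes as matched solvent, about 100% activity within pipetting scatter. Orthovanadate should suppress the rate, and enzyme-free wells should stay nearly flat. The assay is suitable as written for checking the stocks' inhibitory activity.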